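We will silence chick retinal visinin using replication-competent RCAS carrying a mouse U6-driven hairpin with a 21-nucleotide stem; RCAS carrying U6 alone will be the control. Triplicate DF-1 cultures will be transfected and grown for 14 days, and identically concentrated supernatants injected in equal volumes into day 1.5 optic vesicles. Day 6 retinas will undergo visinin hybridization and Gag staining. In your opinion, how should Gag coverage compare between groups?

Let's draw the RNAs this provirus makes. U6 produces the short hairpin, while the viral LTR produces genomic and spliced RNAs that also carry the cassette. Those viral RNAs contain a perfect match to the guide, so we have to ask whether the virus silences itself.

Now let's fold that target. It sits immediately beside its own complement, so it snaps into a 21-base-pair stem. Argonaute needs accessible bases to start pairing, making this a much poorer target than the same sequence in visinin mRNA. A simple short stem is also a poor Drosha substrate compared with a proper primary microRNA. We might lose some viral RNA, but we have little reason to expect a collapse in production.

How much loss would matter? RCAS spreads through DF-1 cultures, and 14 days gives even a somewhat slower virus time to infect essentially every cell. Equal volumes could still contain modestly different titres, but the virus then has another four and a half days to spread among dividing retinal progenitors. As a rough estimate, we would need something approaching a tenfold deficit to make coverage obviously different, which is more than we expect from such a protected target. Losing visinin, a photoreceptor calcium-binding protein, should not remove the progenitors that sustain infection.

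We could also accumulate cassette deletions during those two weeks. The insert is small, however, and such viruses would still make Gag, so this would affect how well Gag predicts knockdown without reducing coverage.

We should therefore expect broadly comparable, extensive Gag staining in both groups, with the usual patchiness between injections. If the hairpin works, visinin signal will fall within its Gag-positive regions and persist in the infected regions of U6-only controls.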